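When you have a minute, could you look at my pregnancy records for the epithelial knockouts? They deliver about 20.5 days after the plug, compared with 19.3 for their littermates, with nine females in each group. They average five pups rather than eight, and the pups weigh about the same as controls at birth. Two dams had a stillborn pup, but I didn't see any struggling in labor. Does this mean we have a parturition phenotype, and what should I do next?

Not yet. The extra 1.2 days is worth following up, but small litters normally deliver later in mice, so five pups versus eight could explain much of it. Late implantation is the other strong candidate in an epithelial knockout, and would fit pups being no heavier despite an extra day and fewer littermates. Two dams with a stillborn pup do not establish a labor defect, although trouble overnight is easily missed.

First, plot gestation length against total litter size, including dead pups, and compare genotypes with litter size as a covariate. Extra control records from the same background will help supply small litters.

Next, examine implantation in about five females per group by injecting Chicago blue intravenously on the morning of day 4.5, counting the plug as 0.5. Flush any horns without bands. Recovering blastocysts suggests delayed or failed implantation, and bands appearing by day 5.5 in another group support a delay. Use wild-type sires throughout. If implantation is late, one possible cause is a weak uterine response to progesterone, which can postpone receptivity despite normal serum levels. To check, compare knockout uteri on days 3.5 and 4.5 with day 3.5 controls, looking for low Ihh and high Ltf that normalize a day late.

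If implantation is on time and the delay survives adjustment for litter size, measure serum progesterone on days 17.5, 18.5 and 19.5 and record births with an infrared camera. Persistently high progesterone points to delayed luteolysis, while a normal fall with late or prolonged labor points to the cervix or myometrium. Count implantation scars after delivery too, since they reveal losses that pup counts miss.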